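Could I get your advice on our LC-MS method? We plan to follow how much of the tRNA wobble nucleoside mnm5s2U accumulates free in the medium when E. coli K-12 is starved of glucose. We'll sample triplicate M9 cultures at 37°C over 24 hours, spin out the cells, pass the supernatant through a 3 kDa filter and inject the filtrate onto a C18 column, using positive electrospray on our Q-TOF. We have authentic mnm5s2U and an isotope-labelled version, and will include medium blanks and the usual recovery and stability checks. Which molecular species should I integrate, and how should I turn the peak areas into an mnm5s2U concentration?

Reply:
The first question is whether the free nucleoside stays in one chemical form. Sulfur suggests disulfides, but the 2-thio group exists mainly as a thione and is much less inclined to dimerise than an ordinary thiol. Oxidative sulfur loss is possible, though your stability checks should reveal any that matters, provided they cover spent medium at 37°C. Nucleotides and small tRNA fragments could pass the filter, but they have different masses and are not the free nucleoside you want.

Next, the signal can divide among several ions. M9 supplies plenty of sodium and potassium for adducts, and the source can strip off ribose or methylamine. The labelled compound divides in essentially the same proportions, so comparing the same ion from each cancels this. Summing them would mostly add noise. The secondary amine also makes protonation easy.

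That amine will make the compound elute early on C18, possibly near the salts, and suppression may shift as the medium changes during starvation. A coeluting labelled standard experiences the same suppression, so you lose sensitivity while the ratio holds. Detector saturation would not cancel, but it is unlikely for a rare tRNA modification diluted into culture medium, and your calibration range would expose it. Natural sulfur-34 contributes about 4.5% at two mass units higher, which matters only if your label lands there.

I would integrate the singly protonated molecule, [M+H]+, at m/z 304.096, in a window of about 10 ppm at the authentic standard's retention time, together with the corresponding labelled ion. The protonated base at m/z 172.054 can support the identification. Add a fixed amount of label to each supernatant before filtration, and give the same amount to authentic standards in M9 spanning your sample range. Fit the unlabelled-to-labelled area ratio against concentration, read your samples from that curve, and correct for any dilution. I am confident this ordinary isotope-dilution method will give you the free concentration in the medium, so go ahead.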